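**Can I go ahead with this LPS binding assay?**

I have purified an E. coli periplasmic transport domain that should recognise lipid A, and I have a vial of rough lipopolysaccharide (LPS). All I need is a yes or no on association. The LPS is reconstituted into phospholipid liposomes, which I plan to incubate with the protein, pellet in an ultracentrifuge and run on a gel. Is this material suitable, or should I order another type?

**Best answer:** Use what you have. Rough LPS causes trouble in solution NMR mapping, where poor dispersal can starve the protein of accessible ligand, making smooth LPS the better starting choice. Yours is already presented in liposomes that you intend to pellet, so it does not need to dissolve. Incubate, spin and compare the pellet and supernatant as planned. Include LPS-free liposomes to measure background membrane binding, and protein alone to detect precipitation. Reproducible enrichment in the LPS-containing pellet over both controls supports association.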